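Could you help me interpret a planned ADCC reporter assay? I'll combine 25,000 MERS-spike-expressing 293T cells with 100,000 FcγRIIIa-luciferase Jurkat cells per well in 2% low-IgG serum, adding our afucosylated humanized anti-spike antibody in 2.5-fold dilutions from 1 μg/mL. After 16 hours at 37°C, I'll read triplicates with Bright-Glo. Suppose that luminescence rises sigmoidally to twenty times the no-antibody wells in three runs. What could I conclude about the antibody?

Your baseline is the no-antibody wells, so the detail to weigh is whether the antibody could activate the reporter without binding spike. Afucosylation does increase affinity for FcγRIIIa, but signalling requires receptor clustering, which soluble monomeric IgG does poorly. At 1 μg/mL and below, or roughly 7 nM at most, it would take substantial aggregation or nonspecific sticking to cells to mimic your result. That is an unlikely source of a saturating, twentyfold response, and wells with spike-negative 293T cells would document the specificity.

You could conclude that the antibody binds the spike-expressing cells and presents its Fc in a way that activates human FcγRIIIa strongly, reproducibly and in proportion to dose until it plateaus. Fit a four-parameter curve to each run and report the EC50 and maximum fold induction as ADCC reporter activity.

This is the receptor signal that initiates ADCC in NK cells, so it gives you good reason to expect killing, with the amount of lysis to be measured using NK cells or PBMCs.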